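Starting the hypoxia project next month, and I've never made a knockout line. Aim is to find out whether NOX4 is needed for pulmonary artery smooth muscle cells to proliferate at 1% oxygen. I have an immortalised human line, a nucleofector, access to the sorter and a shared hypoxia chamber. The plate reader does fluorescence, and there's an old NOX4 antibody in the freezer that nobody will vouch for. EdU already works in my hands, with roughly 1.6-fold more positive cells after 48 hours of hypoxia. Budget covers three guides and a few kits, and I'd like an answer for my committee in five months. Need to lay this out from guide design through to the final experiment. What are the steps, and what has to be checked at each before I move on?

I'd use knockout pools, since clones are slow and vary in growth. In month one, confirm NOX4 expression by qPCR at 21% and 1% oxygen, and design three guides against shared coding exons.

In month two, nucleofect each separately as Cas9 ribonucleoprotein, alongside a non-targeting control. Keep the best two pools, requiring about 80% frameshifts by Sanger deconvolution. If editing is poor, sort for labelled tracrRNA or fall back on siRNA.

In month three, freeze stocks and look for reduced absolute peroxide with Amplex Red at both oxygen levels. Trust the antibody only if its band disappears. Confirm that controls retain the 1.6-fold response.

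In month four, run four independent 48-hour EdU experiments with cell counts, pulsing inside the chamber using pre-equilibrated medium. Test the genotype-by-oxygen interaction and recheck editing. Keep month five for guide-resistant rescue. If proliferation persists and peroxide stays high, NOX1 may be compensating, even at unchanged expression. That's uncertain in these cells, so measure its partner p22phox and try NOX1 siRNA in the knockouts.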